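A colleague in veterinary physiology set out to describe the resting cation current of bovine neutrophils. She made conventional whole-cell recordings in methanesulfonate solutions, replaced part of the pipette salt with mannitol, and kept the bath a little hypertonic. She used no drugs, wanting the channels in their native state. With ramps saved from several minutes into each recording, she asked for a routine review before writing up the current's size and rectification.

These ramps cannot yet be labeled cationic. Mouse and human neutrophils develop their volume-sensitive anion current simply from being dialyzed, and modest hypertonicity does not prevent it. Anions as big as gluconate pass through, so methanesulfonate cannot be trusted to silence it. Both amplitude and outward rectification may be overstated. The mannitol adds to the risk, because low internal ionic strength favors this current.

The essential repair is to record again with 100 µM NPPB continuously in the bath. She should also restore pipette ionic strength to about 150 mM and use gluconate on both sides. Her concern about drugs is reasonable, and amphotericin perforated patch addresses it. It should leave the anion current dormant, letting her either work without a blocker or see whether NPPB changes the cation current.

Cattle cells may behave differently. She can find out by following cells from break-in, then substituting chloride for bath gluconate, with and without NPPB. With free divalents matched and junction potentials accounted for, a larger outward current in chloride exposes the anion pathway.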